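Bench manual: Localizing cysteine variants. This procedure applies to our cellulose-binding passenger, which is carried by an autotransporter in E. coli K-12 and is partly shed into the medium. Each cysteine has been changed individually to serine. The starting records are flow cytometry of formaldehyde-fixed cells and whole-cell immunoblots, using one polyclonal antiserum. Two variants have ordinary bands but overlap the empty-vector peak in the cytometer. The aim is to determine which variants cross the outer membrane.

The antiserum recognizes these two variants when denatured and misses them on fixed cells. Failed export would do that, but so would a surface protein with hidden epitopes. Even a polyclonal may see few sites on a folded passenger, and one substitution can eliminate staining while leaving export and function intact.

1. Log both as "not detected by this antibody". Keep comparisons within one strain, since background can change staining.
2. Shave intact, unfixed cells, starting at 10^9 cells/mL with 20 µg/mL proteinase K at 37°C. Select a time that removes wild-type passenger and preserves a protease-sensitive periplasmic protein. Stop digestion and blot next to untreated cells. Give this step the most care, because it reveals exposure using the denatured epitopes your antiserum still detects.
3. Place triple FLAG near the C terminus of wild-type and variant passengers, away from the substitutions, and confirm unchanged expression. Co-stain with untagged and export-defective controls. Tag signal without antiserum signal indicates hidden epitopes on surface protein.
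4. Filter, precipitate and blot the medium. This passenger normally sheds, so correctly cleaved product without lysis supports export.
5. Repeat digestion after permeabilizing any resistant variant, because its fold may simply withstand the enzyme.
6. Report export when one assay, or preferably two, shows exposure. Report a defect only for expressed protein that is protected until permeabilization and lacks both surface tag and release. Leave contradictions open.
7. For exported but dark variants, compare limited proteolysis time courses with wild type on tag blots. Different fragments support a changed fold and roughly locate it.
8. Run shed passenger on native gels with and without 10 mM DTT, since SDS gels can miss small disulfide loops. Differences persisting after release implicate the protein rather than masking by lipopolysaccharide.

The last two checks matter because the conformational explanation is inferred from narrow evidence. Positive staining of intact cells remains good evidence of export.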